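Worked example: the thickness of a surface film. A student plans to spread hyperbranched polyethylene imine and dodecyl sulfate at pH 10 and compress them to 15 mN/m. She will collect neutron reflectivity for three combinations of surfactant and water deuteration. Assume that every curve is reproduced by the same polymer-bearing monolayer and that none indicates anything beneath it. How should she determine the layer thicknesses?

Fit all three curves simultaneously to one structure. Share thicknesses and composition, keep surfactant chains and headgroups equimolar, and assign each curve the scattering length densities of its own isotopes. This practice runs into trouble when the same mixture is compressed to 40 mN/m, where two combinations jointly indicate some 40% coverage of underlying patches and deuterated surfactant on D2O resolves none. Here, however, no curve shows underlying material and one model reproduces them all, so there is no patch coverage to dispute. She should report the shared thicknesses with their uncertainties.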